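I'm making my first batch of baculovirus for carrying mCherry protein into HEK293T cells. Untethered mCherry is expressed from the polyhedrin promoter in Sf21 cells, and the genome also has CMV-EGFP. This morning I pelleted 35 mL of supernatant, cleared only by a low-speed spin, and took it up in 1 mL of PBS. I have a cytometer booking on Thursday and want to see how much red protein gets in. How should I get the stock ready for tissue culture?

Most people would reach for a syringe filter and then check the EGFP titre. Leave yours unfiltered. Filtering a concentrate can severely cut protein delivery while barely changing titre, so that check would falsely reassure you. Envelope shearing is the suspected, unproven cause, and you cannot count on slow flow or low-binding membranes to help.

Aliquot aseptically today, refrigerate at 4 °C, and use within a fortnight. Culture a little, and start again if it is contaminated.

On Thursday, spin serial dilutions onto duplicate plates at 600 × g for 30 minutes. Read mCherry at 4–8 hours to answer your question. Book Friday too, for EGFP at 24 hours. Your titre per mL is one tenth of the cell count divided by the stock volume, in mL, yielding 10% green cells.

Next time, put the clarified, dilute supernatant through 0.45 µm PVDF before pelleting, then keep everything sterile. Judge any added step by cellular mCherry, comparing treated and untreated virus at matched, non-saturating transducing units per cell.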